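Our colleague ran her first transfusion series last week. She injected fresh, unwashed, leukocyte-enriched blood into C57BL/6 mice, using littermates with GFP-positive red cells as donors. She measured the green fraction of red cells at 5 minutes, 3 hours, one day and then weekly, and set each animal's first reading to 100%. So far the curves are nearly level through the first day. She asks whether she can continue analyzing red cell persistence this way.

Check first what the donor cells are in relation to the host, because that decides whether the first reading is a fair reference. Here they are fresh mouse red cells from the same inbred strain, and her analysis is sound.

A 5-minute reference misleads when human blood goes into NSG mice. Part of that dose has left the circulation by then, and with unwashed, leukocyte-enriched blood the normalized values tend to pass 100% over the following hours as cells apparently come back. Her preparation sounds similar, but healthy, compatible mouse red cells mix within minutes and keep circulating. There is no comparable trough, and a nearly level first day is what she should see.

She should continue to calculate persistence as 100 times the green fraction at each bleed divided by that mouse's 5-minute fraction. Keeping the gates fixed and the sample volumes small, she can follow the gradual decline over the coming weeks and read off when it reaches half. She needs neither an additional reference population nor an earlier bleed.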